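A spot test is meant to tell you which bacteria a phage can multiply in. But a visible plaque needs round after round of infection to spread through agar. Some true hosts yield progeny without plaques, and measuring phage numbers in broth reveals them.

Fungal geneticists estimate cell fusion by counting colonies with both parents' drug resistances. Certain mutants fuse normally under the microscope yet give few colonies, probably because the fused cells arrest or die. Both methods demand growth beyond the event of interest, and so undercount it.

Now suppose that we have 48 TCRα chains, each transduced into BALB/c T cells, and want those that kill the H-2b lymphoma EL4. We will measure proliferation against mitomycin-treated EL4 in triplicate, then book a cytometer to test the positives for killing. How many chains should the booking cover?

Killing corresponds to infection or fusion, and proliferation to the plaque or colony. A booking based on this screen will probably be too small. On thin evidence, about half the killers can be missed, perhaps because tumors costimulate poorly.

Here a second stimulator helps. Alongside EL4, plate 300,000 mitomycin-treated H-2b splenocytes with 100,000 responders for 72 hours, using BALB/c splenocytes as controls. Keep every chain that passes either assay. Provisionally book for twice the total number of chains that pass against EL4, plus controls and some double negatives, and let 24-hour killing at two T cells per target decide.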